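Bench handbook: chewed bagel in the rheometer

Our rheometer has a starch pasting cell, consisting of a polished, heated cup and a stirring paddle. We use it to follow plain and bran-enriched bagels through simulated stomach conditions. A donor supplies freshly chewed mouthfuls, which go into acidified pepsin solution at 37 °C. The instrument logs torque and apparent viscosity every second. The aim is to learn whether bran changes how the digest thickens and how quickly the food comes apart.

1. Fix three thin vertical baffles to the wall, 120° apart, leaving about 1 mm of paddle clearance. Smooth walls let a cohesive bolus circle unmixed.
2. Leave the paddle whole, because trimming probably weakens breakup against the baffles.
3. Confirm free rotation and look for riding lumps in a pilot, since this gap is borrowed from the Rapid Visco Analyser.
4. Save unsmoothed traces. Brief spikes probably mark catching fragments, so their disappearance indicates disintegration qualitatively.
5. Treat baseline viscosities as comparative, because baffles change the calibrated geometry.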